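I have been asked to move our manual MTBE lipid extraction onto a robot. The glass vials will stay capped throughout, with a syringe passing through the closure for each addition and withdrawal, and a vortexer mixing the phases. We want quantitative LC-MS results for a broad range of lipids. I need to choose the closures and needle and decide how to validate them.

The standard choice is a resealing PTFE/silicone septum, but repeated piercing and vortexing with MTBE make it a source of intense polysiloxane peaks. Its inert face does not protect the extract. I will order unbacked PTFE discs, expecting a reduction of more than 100-fold, and a conical side-port needle, since blunt tips occasionally core the discs.

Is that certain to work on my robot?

No. It is established for one robot using MTBE, methanol and water in 2 mL glass vials, and the needle evidence is qualitative. I will check by sending blanks through every step under both closures and comparing the ions that recur at 74.019 Da intervals.

Discs also leave an open hole. I will add labeled standards in advance, keep queued vials at 4°C, and weigh a pierced solvent vial over the longest queue, because standard ratios can mask evaporation.

Low peaks under both closures mean either will serve. High peaks under both send me to the solvents, other vials and LC system. A steep fall with discs means I commit to discs and the side-port needle.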